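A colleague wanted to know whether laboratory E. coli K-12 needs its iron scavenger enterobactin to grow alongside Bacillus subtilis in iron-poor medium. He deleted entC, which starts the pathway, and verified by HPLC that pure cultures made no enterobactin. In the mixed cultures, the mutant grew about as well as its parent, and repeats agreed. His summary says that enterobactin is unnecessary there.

Review: This shows only that entC is dispensable. Iron-starved Bacillus can release 2,3-dihydroxybenzoate, which the mutant's remaining enzymes can assemble into enterobactin. Every repeat would share that flaw. He should delete the downstream assembly gene entF in frame in the same parent and compare all three strains in coculture. He should also grow each alone, with and without a noninhibitory dose of dihydroxybenzoate, measuring growth and enterobactin. If only the entF mutant struggles in coculture, and feeding restores production in entC but not entF cells, enterobactin probably matters and is being made from borrowed precursor.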